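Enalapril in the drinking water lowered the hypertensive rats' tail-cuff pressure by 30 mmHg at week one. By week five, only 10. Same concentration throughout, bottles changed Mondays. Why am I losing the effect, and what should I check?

My best bet is that the dose per kilogram has fallen. If the rats are still growing, their water intake often doesn't keep pace with their weight, so a fixed concentration delivers less drug. I'd check these in order.

- Weigh the rats and measure water use over three days, with a bottle on an empty cage to correct for drips. Concentration times daily intake divided by weight gives the dose, commonly 10 to 30 mg/kg/day. Adjust the concentration weekly to hold your target.

- Check how old the solution was at each measurement. Enalapril hydrolyzes to poorly absorbed enalaprilat, faster in warm or alkaline water, so a Tuesday reading and a Friday reading may not be comparable. Make it fresh every two or three days.

- Compare against untreated rats of the same age. Pressure in young SHRs can rise 20 mmHg or more in a month, so 10 below baseline could still be 30 below controls. If you already use concurrent controls, see whether their readings fell as they got used to restraint. Keep warming, operator and time of day fixed, since rats drink mostly at night and the effect can fade by afternoon.

- Consider biological escape last. Renin rises during ACE inhibition and angiotensin II can partly recover, but enalapril usually keeps working in SHRs. A fading response is more plausible in salt-loaded, low renin models.

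The quickest test is a week of fresh solution at the corrected dose, with morning readings. If the effect returns, it was delivery. If not, gavage a few rats at the target dose for several days and measure pressure about four hours afterward, along with plasma ACE activity. High pressure despite suppressed ACE points to biology, and losartan at around 30 mg/kg/day will help show whether it still depends on angiotensin II. Confirm by telemetry or arterial catheter before reporting true escape.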